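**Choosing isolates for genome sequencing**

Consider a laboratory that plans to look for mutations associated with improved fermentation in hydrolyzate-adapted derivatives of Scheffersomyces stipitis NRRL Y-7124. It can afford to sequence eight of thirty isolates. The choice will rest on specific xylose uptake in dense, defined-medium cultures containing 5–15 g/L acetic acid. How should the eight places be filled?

The sequencing list depends on how the inocula are grown. In this assay, cells raised on glucose and cells raised on xylose yield different leaders. A screen using one sugar can overlook roughly half of the improved isolates, whose mutations then go unread.

Preculture each isolate and the parent on each sugar separately. Average specific uptake across the acid concentrations, and rank against the matching parent culture, keeping the two lists apart. Ferment the intended hydrolyzate with the leaders of both lists, and sequence the eight that perform best there.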